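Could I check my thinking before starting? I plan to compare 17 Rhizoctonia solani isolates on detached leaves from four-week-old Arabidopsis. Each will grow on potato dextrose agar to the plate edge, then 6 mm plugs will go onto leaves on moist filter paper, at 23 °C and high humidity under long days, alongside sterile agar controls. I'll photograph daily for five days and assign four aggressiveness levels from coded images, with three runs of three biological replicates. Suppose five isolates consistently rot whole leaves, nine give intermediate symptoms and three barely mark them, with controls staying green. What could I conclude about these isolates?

You could conclude that the isolates differ reproducibly in aggressiveness on detached Arabidopsis leaves, with five highly aggressive, nine intermediate and three weakly aggressive under your conditions.

I did wonder whether the scores might just track how fast each mycelium grows. For that to mislead you, the weak isolates would have to be so slow that they hardly met the leaf within five days. But Rhizoctonia typically crosses a plate in a few days, and you are putting an established plug directly on the tissue, in warm, humid conditions. Even an isolate growing at half the usual rate should have time to attack a leaf only a centimetre or two long. Growth rate could well shift the order among the intermediates, but it is an unlikely explanation for the whole gap between complete rot and barely a mark. Besides, rapid colonisation is one of the ways a necrotroph is aggressive. An isolate that destroys leaves sooner because it grows faster still deserves its higher score, since you are measuring damage without claiming a mechanism.

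The green controls show that detachment and agar aren't causing the symptoms, the coded images protect the scoring, and agreement across three runs makes a chance bad plug implausible. I'd go ahead as planned, report each isolate's level with its daily symptom progression, and take the five strongest and three weakest as contrasting sets for further work.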